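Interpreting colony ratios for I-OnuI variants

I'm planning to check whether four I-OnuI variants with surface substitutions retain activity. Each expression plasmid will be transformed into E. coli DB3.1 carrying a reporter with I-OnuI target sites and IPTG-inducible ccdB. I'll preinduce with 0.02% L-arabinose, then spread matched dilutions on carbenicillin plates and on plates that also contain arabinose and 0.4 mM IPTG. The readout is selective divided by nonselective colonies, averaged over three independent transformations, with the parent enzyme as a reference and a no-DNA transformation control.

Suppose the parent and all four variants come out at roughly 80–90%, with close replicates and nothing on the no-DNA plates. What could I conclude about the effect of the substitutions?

The colony ratio measures survival after ccdB induction. It reports cleavage only if cells that retain the reporter die, which requires CcdB to poison their DNA gyrase.

DB3.1 carries the gyrA462 allele, which makes gyrase resistant to CcdB and is the reason this strain is used to propagate ccdB plasmids. Cells with an intact reporter will therefore grow on IPTG. A dead nuclease would give about the same 80–90%, with the small shortfall plausibly reflecting induction burden or plating variation. Binding without cutting, or occasional escape mutations, could add survivors in a sensitive host, but neither matters when there is no killing to escape.

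The controls cannot reveal this. Empty no-DNA plates show only that carbenicillin kills untransformed cells, and the parent is expected to survive whether or not selection works.

Nothing could be concluded about the substitutions, since fully active and inactive variants would look alike. The assay should be moved to a CcdB-sensitive, arabinose-compatible host such as BW25141, with ccdB tightly repressed before selection. Empty vector and a catalytically inactive I-OnuI should give very low survival, roughly 1% or less, while the parent rescues growth. Only then will the variant ratios indicate retained activity.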